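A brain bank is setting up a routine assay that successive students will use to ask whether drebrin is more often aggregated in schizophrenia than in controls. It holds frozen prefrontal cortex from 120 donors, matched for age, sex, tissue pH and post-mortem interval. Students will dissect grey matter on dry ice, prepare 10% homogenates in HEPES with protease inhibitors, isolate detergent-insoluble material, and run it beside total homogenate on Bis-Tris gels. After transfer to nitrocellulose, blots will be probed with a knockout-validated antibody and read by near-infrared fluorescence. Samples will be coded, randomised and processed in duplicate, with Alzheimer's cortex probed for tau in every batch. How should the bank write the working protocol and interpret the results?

The blot will measure drebrin that survives extraction and sediments, whatever made it do so. Antibody cross-reaction is a small concern given the knockout validation. Matching for pH and post-mortem interval limits bias from degradation, and total homogenate allows correction for differences in abundance.

The harder issue is that drebrin normally binds filamentous actin in dendritic spines. The spine cytoskeleton and postsynaptic densities resist mild detergents such as Triton X-100, so cortex with no aggregates could still give a strong pellet band. Altered spine structure or actin stability in schizophrenia could then create or conceal a group difference, even after normalisation to total drebrin. Since the detergent is unspecified, successive students could also isolate quite different fractions under the same name.

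Alzheimer's tau would not expose this problem. Its filaments pellet after both mild and stringent extraction, so their recovery does not show that normal structures have dissolved. Duplicates would simply reproduce the same carryover.

The main risk, which is likely with a mild detergent, is therefore mistaking normal cytoskeletal binding for aggregation, and two provisions address it. First, write in one stringent extraction, for example 2% sarkosyl with high salt, followed by ultracentrifugation and re-extraction of the pellet, with the tissue-to-buffer ratio, temperature, times and centrifugal force all fixed. Second, require evidence, in a pilot and then in each batch, that actin and PSD-95 are largely cleared from reference control pellets while Alzheimer's tau is retained. This matters because postsynaptic cores can partly resist even sarkosyl. With that condition met, more donors exceeding a preset pellet-to-total ratio would be reasonably good evidence that abnormally insoluble drebrin is commoner in schizophrenia, consistent with aggregation without proving it.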